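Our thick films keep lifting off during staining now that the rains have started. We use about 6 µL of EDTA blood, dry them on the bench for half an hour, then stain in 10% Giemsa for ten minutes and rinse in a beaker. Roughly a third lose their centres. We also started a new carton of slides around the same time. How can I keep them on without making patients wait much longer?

The films are probably still damp in the middle. Half an hour often isn't enough in humid weather, and EDTA blood sticks less well than fresh blood. Dry them flat at 37 to 40°C for 10 to 15 minutes on a slide warmer, or use a hair dryer on low from about 30 cm. Avoid stronger heat and methanol fumes, which fix the red cells.

Check the spread too. Your 6 µL should cover a circle about 12 mm across, thin enough to read print through while wet. Lower slides gently into the rinse beaker without swishing, then drain upright.

The new slides are the other main suspect, especially if blood beads on them. Wash with detergent, rinse well, wipe with alcohol and store dry with silica gel.

To separate the causes in one morning, use one blood sample on ten new slides and ten old or washed ones. Bench dry half of each group, warm the rest, and stain together. If warming rescues both groups, it's humidity. If the unwashed new slides still fail, wash or replace that carton.

Should films keep lifting, use finger-prick blood, or dip the dried thick film briefly in acetone and let it evaporate before staining. Meanwhile, make two films per patient, so a spare is already dry if the first comes off.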